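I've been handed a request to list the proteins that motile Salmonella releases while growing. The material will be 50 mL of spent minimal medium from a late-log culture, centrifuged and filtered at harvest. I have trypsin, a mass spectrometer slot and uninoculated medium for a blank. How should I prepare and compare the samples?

Reading secretion from cells that never met a protease gives me pause, since treatment can change what a live suspension yields. In shaving experiments, soluble FlgM may be undetectable in the control and present with trypsin, which makes it look surface-bound. The cause is unknown.

But those empty controls come from washed cells held for minutes in buffer. My medium will have collected exported proteins throughout growth, and the cells will be gone before any enzyme arrives.

The standard preparation will do. I'll precipitate both media with 10% trichloroacetic acid, wash with cold acetone, redissolve, and digest overnight. Then I'll subtract the blank and report the remainder as released proteins, expecting FlgM among them.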